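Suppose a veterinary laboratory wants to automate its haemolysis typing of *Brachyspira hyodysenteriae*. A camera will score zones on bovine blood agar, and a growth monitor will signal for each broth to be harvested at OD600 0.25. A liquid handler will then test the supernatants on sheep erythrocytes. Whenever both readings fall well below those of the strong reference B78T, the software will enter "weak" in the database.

**1. Can the software trust two readings that agree?**

They are not enough for an unqualified weak call. In this species, an isolate can give a faint zone, trail B78T at OD600 0.25, and still equal it at 0.55. Measuring the first two more precisely will not reveal the third.

**2. What should the workflow include?**

Program another harvest at OD600 0.55 ± 0.05 for every plate-weak isolate, checking the monitor's density scale against a bench spectrophotometer. Include B78T and a known weak strain at each density, plus fresh broth and 2% Triton-X controls. Read at 450 nm and compare with B78T within each harvest. If capacity is tight, start with isolates outside the main European weak subclade, alongside one member.

**3. What should be entered when an isolate equals B78T only in the denser harvest?**

The assay may have hit its ceiling, so have the handler run twofold dilutions of both supernatants. If the isolate falls behind where lysis is partial, keep it as weak. If it stays level, store both readings and flag it weak/strong, counting it as strong in binary genome comparisons.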